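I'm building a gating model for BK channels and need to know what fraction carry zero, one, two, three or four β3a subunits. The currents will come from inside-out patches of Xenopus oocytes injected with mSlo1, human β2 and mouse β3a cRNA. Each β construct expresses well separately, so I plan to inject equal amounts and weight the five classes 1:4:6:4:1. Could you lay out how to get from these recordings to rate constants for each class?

Those weights would give you the wrong rate constants. In oocytes, mouse β3a fills nearly all the β sites when enough is given alone, but alongside human β2 it contributes far less than its injected share. β2 has roughly a sixfold advantage per unit of cRNA, so you would be assigning mostly β2 behaviour to classes you believed were rich in β3a. Establish the composition first.

1. Hold β2:α at 1:1 by weight and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Use the same cRNA stocks and oocyte batch throughout. Prepare oocytes with α and each β subunit alone as well.

2. Record your gating protocols in each patch, then apply trypsin and follow the removal of inactivation over time.

3. Take the digestion time constants from the single-subunit patches and hold them fixed. Expect β2 to be digested about seven times more slowly, a difference separate from its advantage in populating channels.

4. Express the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected β2 and β3a amounts and s is the β2 advantage. This step matters most, because extra β3a offsets the bias without removing it. If s were 6, the 1:4 mix would give 60% β2 in channels from 20% in the injected β cRNA.

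5. Fit the digestion time courses at all four ratios together, with one shared s. Do this for random mixing and again for segregation into separate channels, and compare the fits. Estimate s from your own data, since six is only a guide.

6. If random mixing describes the data, weight the class with k β3a subunits by C(4,k)(1 − p)^k p^(4−k).

A single s isn't established outside this range of mixes, so build the gating model on these four, and fit its rate constants using the weights from step 6.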